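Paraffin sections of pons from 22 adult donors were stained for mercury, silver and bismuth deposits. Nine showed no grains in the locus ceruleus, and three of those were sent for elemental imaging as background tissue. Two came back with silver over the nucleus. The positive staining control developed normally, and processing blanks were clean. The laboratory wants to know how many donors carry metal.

The likely cause is chemical form. Autometallographic staining, although more sensitive, develops only reactive inorganic deposits, whereas laser ablation ICP-MS measures every form. Map adjacent sections from all 22 donors, and count cases positive by both methods, either alone, or neither. Limited evidence suggests that half or more of unstained cases show metal in this nucleus, usually silver, so check your own fraction. Maps can also miss sparse deposits, so neither method can screen for the other. Where both are positive, call the grains silver only if cyanide pretreatment of another section abolishes them. Follow cyanide safety procedures.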